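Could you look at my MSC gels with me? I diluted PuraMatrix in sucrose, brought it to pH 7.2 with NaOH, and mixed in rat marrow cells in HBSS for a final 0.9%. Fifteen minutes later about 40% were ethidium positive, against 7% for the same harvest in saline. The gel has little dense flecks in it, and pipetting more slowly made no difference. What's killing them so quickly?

My best bet is the NaOH step. PuraMatrix clumps when neutralized in advance, so the flecks are probably aggregated peptide. That prep can kill MSCs within minutes, probably through the aggregates themselves. Sonicating them can rescue viability, but leaves a milky gel that holds poorly on a beating heart.

Next time, omit the NaOH and keep the HBSS. Dilute clear, sonicated 2.5% stock to 1.8% with sucrose, then gently mix 1:1 with cells in HBSS just before use. The mixture sits at pH 4 to 5, which rat marrow MSCs tolerate for about an hour, and the salt sets it gradually. Your 0.9% is fine, but stay at or below 1%, since stronger gels also kill cells. For culture, overlay with medium promptly, then change it twice over 30 minutes.

The second suspect is osmolarity, because the peptide stock is essentially water. Aim for about 300 mOsm overall, using concentrated sucrose to give about 10% in the peptide half. Third, ethidium may be staining flecks, so count only Hoechst-positive nuclei.

To separate these, compare the old prep, the new prep, your vehicle without peptide and a cell-free gel at 15 minutes. Death in vehicle implicates osmolarity, red flecks without cells mean artifact, and rescue by the new prep implicates neutralization. Phenol red will reveal uneven pH from poorly mixed base.

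If survival stays poor, seed onto preformed, equilibrated gel, or use fibrin if you need encapsulation.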